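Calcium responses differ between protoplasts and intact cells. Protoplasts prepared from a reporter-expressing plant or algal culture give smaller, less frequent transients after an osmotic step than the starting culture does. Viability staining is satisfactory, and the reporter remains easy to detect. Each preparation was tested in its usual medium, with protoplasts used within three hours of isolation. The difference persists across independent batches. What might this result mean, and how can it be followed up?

The likeliest explanation is that the two preparations received different effective stimuli, so the result does not yet show a role for the wall. Protoplast media usually contain 0.4 to 0.6 M mannitol or sorbitol. A 100 mOsm step is a 50% change from a 200 mOsm culture medium, but only 17% from 600 mOsm. Differences in calcium, potassium and pH can also alter influx.

The quickest test is to equilibrate intact cells in protoplast medium for a matched period, then give both preparations the same step with identical ions, including about 1 mM calcium. If the intact cells now respond weakly, the medium or the resulting loss of turgor is enough to explain the difference. Check for plasmolysis, and try steps of 10, 20 and 40% while measuring cell diameter. Recovery with larger steps suggests a shifted threshold.

The next possibility is that isolation has desensitised the cells. Digestive enzymes and wall fragments can trigger calcium signalling, and contaminating proteases can damage surface proteins, without affecting viability staining. Compare protoplasts at 1, 3, 6 and 24 hours, alongside cells taken through the procedure without enzymes. Follow wall regrowth with Calcofluor White if the wall contains cellulose. Recovery before regrowth points to isolation stress, which shorter digestion and longer rest should reduce.

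In the same session, apply an unrelated stimulus such as cold shock. A normal response suggests a specifically osmotic defect. If it is also weak, check the reporter's range by permeabilising cells in high calcium, since being detectable does not mean it is responsive.

A specific deficit that survives these controls would suggest that sensing depends on turgor, the wall or attachments between wall and membrane. Protoplasting removes all three, so follow up in walled cells using graded plasmolysis, partial digestion or wall-sensing mutants. If your culture is Chlamydomonas, test a near-water step and salt separately, since wall-deficient strains can be unresponsive to the first yet more sensitive to the second, though the wall itself may not be the cause. Score the fraction responding separately from amplitude among responders, and treat each batch as one replicate.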